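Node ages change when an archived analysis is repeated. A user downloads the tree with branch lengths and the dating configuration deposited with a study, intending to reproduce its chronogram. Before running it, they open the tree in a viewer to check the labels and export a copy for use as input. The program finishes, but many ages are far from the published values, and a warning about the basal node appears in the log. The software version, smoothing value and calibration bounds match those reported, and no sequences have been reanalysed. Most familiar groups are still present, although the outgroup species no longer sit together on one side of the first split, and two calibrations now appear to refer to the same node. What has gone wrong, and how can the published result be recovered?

The viewer almost certainly exported the tree unrooted or rerooted. Calibrations are usually assigned to the common ancestor of named tips, so moving the root can send them to different nodes and distort ages throughout.

1. Download the tree again and run it untouched with the deposited configuration.
2. If that tree is also unrooted (typically three branches at the base), root it on the branch separating the published outgroup from the ingroup. Follow the authors' treatment of that branch's length, and prune the outgroup only if they did.
3. Confirm that the root has two descendants and each calibration identifies its intended clade.

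The warning should disappear and the ages should match closely. For small remaining differences, use the original random seed. If large ones persist, request the authors' exact input tree.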